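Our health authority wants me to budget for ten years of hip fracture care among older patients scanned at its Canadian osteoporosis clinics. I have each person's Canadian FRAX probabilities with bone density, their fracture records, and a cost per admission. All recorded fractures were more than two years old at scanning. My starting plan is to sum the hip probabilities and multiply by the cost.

That sum would underfund us, because FRAX's prior fracture input ignores number and site. I must first multiply hip probability by 1.7 for everyone with at least two clinical low-trauma fractures, excluding skull, neck, hands, ankles and feet. A lone hip fracture stays unadjusted. If the budget expands to major osteoporotic fractures, those probabilities need multiplying once by 1.3 after multiple or clinical vertebral fractures. Then I can sum and cost. Since 1.7 is imprecise and only internally validated, I will also show budgets using 1.3, 2.1 and no adjustment.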